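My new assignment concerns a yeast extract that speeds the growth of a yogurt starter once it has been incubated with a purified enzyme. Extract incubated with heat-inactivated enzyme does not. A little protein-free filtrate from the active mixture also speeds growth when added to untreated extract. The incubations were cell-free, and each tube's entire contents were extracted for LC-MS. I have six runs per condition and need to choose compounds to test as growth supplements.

A hasty shortlist would count adducts and isotope peaks as separate compounds, and I could end up ordering the same molecule under several wrong names. I need clean identities before I buy anything.

Should decreases get places too? They would if I were profiling drug-treated cells. There, an active metabolite can leave the cells and become too dilute in the medium for peak picking, so I would search the raw medium files and rank against an inactive related drug. But these tubes held no cells, and everything in them was extracted. There is no unsampled compartment and no broad cellular drug response to sort through. The filtrate also works on top of untreated extract, which points to something gained. Starting with the increases is right.

1. I'll check blanks and replicate agreement, then group isotopes, adducts and fragments belonging to each compound.

2. I'll compare active with heat-inactivated enzyme, correcting for multiple testing, and keep the reproducible increases.

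3. I'll rank these by fold change, calculated as mean active peak area divided by mean control peak area. Where the control is near noise, I'll inspect the peaks instead of trusting an enormous ratio.

4. I'll use the decreases as clues to substrates, which should help me identify plausible products of this enzyme. They don't need reserved places in the order.

5. I'll confirm the leading products against authentic standards by retention time and fragmentation, and measure their concentrations.

6. I'll add each to the starter in untreated extract, across doses spanning what the filtrate supplies. Active filtrate will be my positive control, and filtrate from the inactivated reaction will be my negative control.

Abundance doesn't guarantee potency, so if the leaders fail I'll work down the increases and then try combinations. I'll call it a hit when a compound speeds growth at about the concentration the filtrate delivers.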